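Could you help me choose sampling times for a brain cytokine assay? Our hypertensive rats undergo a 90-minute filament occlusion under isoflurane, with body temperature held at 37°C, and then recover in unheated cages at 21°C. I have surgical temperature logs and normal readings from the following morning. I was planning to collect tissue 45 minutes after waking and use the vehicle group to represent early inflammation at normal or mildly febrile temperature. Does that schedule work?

Your collection probably lands at their coldest point, around 34.5°C, even with vehicle, and cooling can alter inflammation. Thermoregulation stays impaired after isoflurane clears. Fever is no dependable counterweight, since this strain may run only 37–38°C after occlusion even when warmed. The dip is extrapolated from rats without stroke, so first pilot sham and occluded animals with implanted loggers reading every five minutes. Put cages half over a 37°C mat until collection, or for about six hours in longer experiments. Keep your time point once individual traces confirm normal temperatures.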